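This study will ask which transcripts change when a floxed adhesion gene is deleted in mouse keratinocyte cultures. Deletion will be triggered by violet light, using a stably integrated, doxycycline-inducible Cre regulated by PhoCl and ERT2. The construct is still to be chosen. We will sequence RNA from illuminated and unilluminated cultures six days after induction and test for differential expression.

We will first build Cre-PhoCl-ERT2-ERT2, using full-length Cre with its N-terminus unoccupied, so that one cleavage discards both anchors. Caging both ends can give photoconversion without recombination in stable, inducible HEK293T cells, and here that would make the gene seem unimportant. The tandem layout works in mouse skin, and we will verify it in these cultures. Its dark activity would delete the gene in controls, so we will lower expression, accepting less light-driven deletion. Sequencing will proceed once illuminated cultures show sufficient deletion above those given only doxycycline.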